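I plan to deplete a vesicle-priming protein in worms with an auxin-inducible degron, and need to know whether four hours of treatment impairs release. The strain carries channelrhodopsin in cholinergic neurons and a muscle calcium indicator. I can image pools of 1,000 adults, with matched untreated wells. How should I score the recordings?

**Best answer:** You are judging a partial removal by a distant consequence. When a little activity sustains most of the output, successful depletion looks like failure. The receptor US28 can signal strongly even when undetectable on a blot, probably because a trace nearly saturates the machinery downstream.

Your remaining priming protein could likewise support a full calcium peak, leading you to abandon a working degron. Severe priming mutants can peak normally, probably through heightened muscle excitability, but fatigue early. Whether acute depletion does likewise needs checking.

Score the decline. Illuminate for about 120 seconds, subtract the blue-light offset, and scale each trace to its own peak. Run three independent replicates with a priming mutant as a positive control, and look for treated pools dropping below untreated ones after roughly 20–25 seconds.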